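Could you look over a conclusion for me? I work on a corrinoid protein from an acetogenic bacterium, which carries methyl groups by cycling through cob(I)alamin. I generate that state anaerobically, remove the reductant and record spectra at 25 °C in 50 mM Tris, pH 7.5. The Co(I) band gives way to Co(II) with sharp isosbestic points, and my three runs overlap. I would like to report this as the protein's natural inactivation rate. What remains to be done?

A clean, repeatable Co(I) decay describes a protein in one particular buffer. In the photoreceptor CarH, anaerobic conversion to Co(II) is faster in Tris than in phosphate. Whether yours behaves likewise needs testing.

Exchange some thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Run it beside the Tris sample, matching pH, ionic strength, temperature, degassing and Co(I) generation. Compare half-lives near 388 nm. If phosphate slows the loss, adopt it and add Tris back to confirm the cause. Report that lifetime, with its conditions, as a lower bound.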